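Dear Amara,

A hasty reader can mistake a diseased dopamine brain scan for a healthy one. Stretching a small head to fit a template leaves the measured structure oversized, so a fixed number of its brightest points samples only the core and reads high.

Likewise, a heat-set pea protein gel that crushes easily seems to have a weak network. Yet added calcium can trap air, and the resulting voids probably account for the softness. Both readings respond to something besides their target.

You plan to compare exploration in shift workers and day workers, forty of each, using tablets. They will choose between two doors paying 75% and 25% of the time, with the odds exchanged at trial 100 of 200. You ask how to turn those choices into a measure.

Counting lower-valued choices would also admit a second influence, and groups unequal in that influence would seem unequal in the target. Your equivalent of head size or air is habit. After the exchange, the worse door is usually the old favourite, so the more habitual group would look more exploratory.

Late trials won't rescue you, as habit can survive relearning by dozens of trials. You can't measure it directly like a head, so estimate it. Give each door a trace starting at zero, H ← H + η(c − H), where c is 1 if chosen and otherwise 0. Fit η and P(old) = logistic(βΔQ + κΔH), using old-minus-new differences in value and trace. Lower β means more randomness, and higher κ more habit. This correction is unvalidated, so first check that simulations on your schedule separate them.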